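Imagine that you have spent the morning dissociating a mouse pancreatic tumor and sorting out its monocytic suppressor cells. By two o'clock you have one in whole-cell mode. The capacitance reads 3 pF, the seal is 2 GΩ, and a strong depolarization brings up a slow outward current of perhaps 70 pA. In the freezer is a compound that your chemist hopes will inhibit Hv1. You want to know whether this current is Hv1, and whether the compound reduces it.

Most of you would run long steps, measure tail reversal, and keep only cells near the Nernst potential. You could discard good cells all afternoon that way. The tails here are so small that leftover leak drags their apparent reversal toward zero. Demanding a big current at moderate voltage fails too, and the cells appear to cope badly with repeated long steps.

So reach a high voltage briefly. Use well-buffered solutions with impermeant ions, pH 6.2 inside and 7.4 outside. Hold at −80 mV, and every ten to fifteen seconds sweep from −60 to +150 mV over two seconds.

Now, what does your seal pass at +145 mV? About 70 pA, as much as your signal! That is why every sweep gets its own correction. Take the part between −60 and −30 mV, make sure it is straight and the channels are shut, fit I = aV + b, and subtract that line all the way up. Read what remains near +145 mV, averaging two or three stable sweeps.

How do you know it is Hv1? Take the bath to pH 6.4, 6.2, 5.7 and back. The current should shrink and return, as threshold moves up from about −15 mV by roughly 40 mV per unit. Keep cells that respond reversibly, have steady leak and baseline, and stand clear of subtraction error. Let your pilot noise set the cutoffs.

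Then, at pH 7.4, apply your compound, wait for a plateau, and divide by baseline. Compare with vehicle over the same time. Last of all, because it washes out slowly, add 200 micromolar ClGBI. Expect it to take about three-quarters of an uninhibited current, though that alone proves nothing about identity.

These numbers come from a single tumor model, so check them in yours. And a ramp is not at steady state, so slower gating can look like block. Use granulocytic or transfected cells to examine kinetics, reversal and drug effects on internal pH, treating that evidence as indirect.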